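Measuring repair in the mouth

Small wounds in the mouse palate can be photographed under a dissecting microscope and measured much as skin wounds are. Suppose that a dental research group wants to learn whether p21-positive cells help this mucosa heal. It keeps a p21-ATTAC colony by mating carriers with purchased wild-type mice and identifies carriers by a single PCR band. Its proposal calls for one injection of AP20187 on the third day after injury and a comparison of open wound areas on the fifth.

This design could miss a real contribution for two reasons. The carriers are heterozygous, and a single dose that slows skin closure in homozygotes may do nothing with one copy, probably for lack of caspase. The injection is also late. Injured skin makes p21 from stored mRNA in as little as 90 minutes, and by day 3 the cells can be plentiful yet no longer needed for closure. The following procedure addresses both problems.

1. Determine zygosity by genomic qPCR. Subtract the reference gene's Ct from the transgene's Ct, then subtract the same difference for a known heterozygote to obtain ΔΔCt. Homozygotes give a 2^(−ΔΔCt) near two.

2. Breed homozygotes for both drug and vehicle groups. Expect a quarter from two heterozygotes, half from a homozygote and a heterozygote, and all from two homozygotes. Divide the number needed by that fraction to estimate births.

3. Give 2 mg/kg AP20187 or vehicle shortly before wounding. Include drug-treated wild types, and reserve day 3 dosing for a separate cohort.

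4. Photograph daily, divide each area by its day 0 value, and make days 1–3 the primary comparison. Measure the epithelial tongue in early sections.

5. Stain for p21 protein at about 24 hours, since the mRNA may predate injury. Count connective tissue and epithelium separately, because surviving keratinocytes can mask losses beneath them. Credit effects only to depleted populations.

6. Confirm independently, for example with the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

This guidance rests on limited work in skin, laboratories do not all agree, and mucosa may behave differently. Heterozygotes might suffice there, so run some alongside and let measured depletion decide. Without that measurement, a null result in heterozygotes calls for repeating the same regimen in homozygotes.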